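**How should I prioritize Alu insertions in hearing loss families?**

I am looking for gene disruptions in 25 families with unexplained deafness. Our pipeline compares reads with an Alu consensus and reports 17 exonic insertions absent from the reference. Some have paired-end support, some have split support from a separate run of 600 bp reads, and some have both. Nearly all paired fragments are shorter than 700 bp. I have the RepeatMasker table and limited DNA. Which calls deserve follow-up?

**Accepted answer**

Most people would start by deleting calls within a few dozen bases of an annotated Alu. That allows for breakpoint uncertainty but leaves two artifacts.

One comes from 7SL RNA genes and pseudogenes. They share ancestry with Alu and can match your consensus, yet their repeat class is srpRNA. Search your table for the name 7SLRNA and exclude candidates within 200 bp, however well supported. Expect to lose very few overall. They matter because true coding insertions are so rare.

The other comes from pairs in the tails of your fragment distribution, which can make an existing Alu look like a new one hundreds of bases away. When pairs are the sole evidence, demand one fragment length of separation from reference Alus, about 700 bp here, plus at least two fragments on either side. Do not impose that separation on uniquely anchored splits from your 600 bp reads, since they do not rely on fragment size.

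Treat both distances as starting values, and see whether genome-wide calls still pile up outside them. Finally, test every surviving exonic candidate by PCR, since random validation can miss rare artifacts.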